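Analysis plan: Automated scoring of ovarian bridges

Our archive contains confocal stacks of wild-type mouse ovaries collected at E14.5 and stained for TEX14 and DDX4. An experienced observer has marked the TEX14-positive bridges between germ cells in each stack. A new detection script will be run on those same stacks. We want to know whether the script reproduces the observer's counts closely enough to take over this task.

TEX14 builds up on bridges after they form, reaching about half at E12.5 and most by E14.5. A comparison across those ages would need RacGAP for counting, with TEX14 scored separately as maturity. Here, however, the script and observer examine identical images, so bridge maturity cannot differ between them. We will therefore use the TEX14 counts directly. For each ovary, we will match detections to manual marks, tally missed and extra objects, and calculate the difference in counts. We will report the results as agreement on TEX14-positive bridges, and no further staining is needed.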